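A tool aimed at a whole population often misses some members, which then weaken the apparent effect. In mouse hearts shortly after infarction, a fluorescent reporter overlooks most activated fibroblasts, probably because it lags behind the activation protein. These cells contaminate the "negative" fraction and dilute comparisons, although the reporter performs well later.

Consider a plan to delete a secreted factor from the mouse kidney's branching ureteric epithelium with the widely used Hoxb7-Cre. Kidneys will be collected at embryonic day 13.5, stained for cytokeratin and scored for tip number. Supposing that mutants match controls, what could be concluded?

Again, complete coverage is being assumed on a particular day. Undeleted cells would contaminate the mutant as overlooked fibroblasts contaminate the negative fraction. They could also supply their neighbours, making a needed factor seem idle, and waiting need not cure this.

In the lung, early-acting Shh-Cre can miss Wnt5a defects that later-acting Sox9-Cre reveals, probably through incomplete deletion. Findings vary between laboratories, and for the kidney this is only a suspicion. Settle it by probing the floxed exon in tip cells during branching, and ideally repeat with an independent driver, even a later one. Until loss is shown to be nearly complete, conclude only that this genotype has no detectable change in tip number at day 13.5.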